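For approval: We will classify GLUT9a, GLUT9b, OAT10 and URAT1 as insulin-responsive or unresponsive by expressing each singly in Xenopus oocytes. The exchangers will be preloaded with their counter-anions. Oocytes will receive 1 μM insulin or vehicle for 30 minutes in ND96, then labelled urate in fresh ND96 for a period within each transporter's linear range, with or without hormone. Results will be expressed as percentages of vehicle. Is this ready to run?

Comments: Reviewers often fear that uptake will plateau and disguise stimulation, but your timing covers that. Less visible is that every classification passes through one host pathway under one set of ionic conditions. Anything in those conditions that mutes the pathway affects the whole panel, and is easily mistaken for a property of the proteins.

Your shared pathway begins at the endogenous insulin receptor, and ND96 brings 2 mM K⁺ with it. That little is sufficient to hide severalfold stimulation, probably by attenuating signalling. GLUT9a would be liable to join URAT1 among the nonresponders and to fall below GLUT9b, although it has the larger fold response of the two isoforms without K⁺. The plan needs these changes first.

1. Prepare K⁺-free medium containing 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4.
2. Express in ND96, but rinse into the new medium for insulin treatment and stay in it for uptake.
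3. Keep an ND96 arm, and provide vehicle and water-injected controls in both buffers.
4. Verify that insulin raises phospho-Akt before calling anything unresponsive.
5. Give background-subtracted increments along with percentages, labelled by buffer. Without K⁺, GLUT9b's baseline is nearly triple GLUT9a's, so a similar gain will appear as a much smaller percentage.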